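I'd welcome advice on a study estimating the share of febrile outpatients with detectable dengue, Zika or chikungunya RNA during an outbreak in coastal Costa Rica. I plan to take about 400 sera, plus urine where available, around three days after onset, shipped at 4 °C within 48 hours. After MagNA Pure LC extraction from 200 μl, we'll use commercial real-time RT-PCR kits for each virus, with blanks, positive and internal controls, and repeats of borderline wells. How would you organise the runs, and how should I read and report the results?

Following the RNA from the patient onwards, the first question is whether it is in the serum at all. Around day three, dengue and chikungunya are usually plentiful, while Zika is often scarce and may be found only in urine. Two days at 4 °C should cost little in separated serum, although urine is less forgiving. Extraction and pipetting then leave only a fraction of the original 200 μl represented in each well. These losses matter mainly near the detection limit, so they should cost you some weak Zika positives without undermining an estimate of detectable RNA. An internal control added at lysis will reveal poor recovery or inhibition.

At amplification, RNA from other agents, such as Mayaro or Oropouche virus, will go unread. However, those patients are correctly negative for your three targets, so even many such infections would not bias your proportion. They would matter only if you claimed to explain all the fevers.

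Your plan is sound. Aliquot on arrival, store at −80 °C, and test all three targets from one extract with minimal thawing. Mix sites and dates across batches, carry a blank through each extraction, include positive and no-template controls on every plate, and keep setup apart from amplified material. Check that the dengue kit covers all four serotypes. Fix cutoffs and a rule for discordant repeats beforehand, re-extract borderline samples, especially those beside strong positives, and treat negatives with failed internal controls as invalid until retested.

Report serum positivity for each virus, any virus and co-detections, over validly tested patients, listing unresolved results and days since onset. With 400 patients, 95% intervals will be roughly ±5 percentage points at their widest, before any clustering by clinic. Give the extra yield from urine separately within the paired subset, and describe negatives as "no dengue, Zika or chikungunya RNA detected".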